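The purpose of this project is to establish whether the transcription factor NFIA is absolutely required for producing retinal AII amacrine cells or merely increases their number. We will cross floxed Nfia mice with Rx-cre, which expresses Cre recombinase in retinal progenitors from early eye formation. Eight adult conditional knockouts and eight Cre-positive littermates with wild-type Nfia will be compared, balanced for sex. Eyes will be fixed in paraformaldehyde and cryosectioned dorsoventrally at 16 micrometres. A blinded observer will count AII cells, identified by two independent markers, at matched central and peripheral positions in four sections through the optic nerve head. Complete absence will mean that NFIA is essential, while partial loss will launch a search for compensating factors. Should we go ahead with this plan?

Rx-cre is active in parts of the forebrain as well as the retina, and Cre itself can stress dividing cells. Cre-positive controls account for the latter, while deletion in the brain is unlikely to determine amacrine fate within the eye. Sectioning is also adequate, because AII cells are numerous and four matched sections in eight animals should readily reveal a substantial loss.

Removing a transcription factor could silence a marker without removing the cell. Two independent markers make that much less likely. Adult counts also reflect survival as well as production, so absence would establish a requirement for obtaining mature AII cells without dating the failure. That limits the wording but would not misdirect the next step.

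The Cre driver also determines which progenitors actually become null. Early expression does not guarantee that both floxed alleles are excised in every cell, and Rx-cre recombination can be incomplete or patchy. Any progenitor that escapes can found a clone with functional NFIA. If NFIA were absolutely essential and a tenth of progenitors escaped, roughly a tenth of the normal AII population could remain. If NFIA were merely helpful and deletion were complete, the count could be identical. Blinding, matched positions and additional animals cannot separate these outcomes. Because the decision turns on zero versus some, even slight escape could launch a search for compensating factors that do not exist.

The two explanations do differ in the surviving cells. Mature AII cells normally express NFIA, so escapees should retain it, whereas cells produced without it should not. A bulk measure of deletion would miss this distinction, since a requirement for NFIA would concentrate the rare escapees among the survivors.

Proceed only with one addition: co-stain the AII markers with an NFIA antibody whose epitope is lost after recombination, using littermates as positive controls. Incomplete deletion is a credible risk, though its extent is uncertain. Survivors that all retain NFIA would support an absolute requirement, and only convincingly NFIA-negative AII cells should trigger the search for compensation.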